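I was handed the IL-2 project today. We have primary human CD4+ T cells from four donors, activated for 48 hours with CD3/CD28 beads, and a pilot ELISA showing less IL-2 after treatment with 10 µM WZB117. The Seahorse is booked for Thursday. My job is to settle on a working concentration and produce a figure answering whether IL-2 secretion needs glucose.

Normally I would take the lowest effective dose that spares the cells, but that assumes their mitochondria keep working. WZB117 can cut respiration in these cells at just 1 µM, about a hundredth of what shuts glycolysis down. I could be blaming glucose for a respiratory defect. Reports conflict, so I need my own traces.

I will start with glutamine and no glucose, take baselines, and inject vehicle or 1, 5, 12.5, 25, 50 or 100 µM. The next 25 minutes matter most, because there is no glucose uptake to block yet. Then I will inject 1 g/L glucose, followed by 4.5 g/L 2-deoxyglucose.

For respiration, I need pre-glucose oxygen consumption over baseline, normalised to vehicle. For glycolytic inhibition, I need 1 − (acidification rise with drug/rise with vehicle).

I will accept only strong inhibition with normal respiration and viability across donors, rechecked under our ELISA culture conditions. I doubt any concentration will pass, so I am ordering dialysed serum and galactose for a sugar substitution experiment.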